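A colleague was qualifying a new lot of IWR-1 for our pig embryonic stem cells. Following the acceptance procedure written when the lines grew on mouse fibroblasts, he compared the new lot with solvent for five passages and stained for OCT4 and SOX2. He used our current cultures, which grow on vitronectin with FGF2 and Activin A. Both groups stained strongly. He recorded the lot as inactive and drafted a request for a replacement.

Challenge the cells with a WNT activator before rejecting this lot. An inhibitor can show protection only when there is something to protect against, and the old procedure probably relied on feeders to supply WNT. Bovine cells need IWR-1 on feeders, yet can hold both markers without it for at least four passages on vitronectin with these growth factors. Not every lab finds this, and it cannot be assumed for pigs, so he should check it directly.

Using two lines, he should compare solvent, 2.5 µM IWR-1, 3 µM CHIR99021 and both compounds for four to five passages, then assess growth and staining. These bovine doses may need adjusting. He should also run feeder cultures with and without IWR-1, and include a trusted lot if any remains.

If CHIR99021 removes the markers and the new lot preserves them, the lot is active, and his original cultures probably had too little WNT to reveal it. If only the trusted lot protects, the complaint is justified. If CHIR99021 causes no loss, the challenge cannot yet judge either lot.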